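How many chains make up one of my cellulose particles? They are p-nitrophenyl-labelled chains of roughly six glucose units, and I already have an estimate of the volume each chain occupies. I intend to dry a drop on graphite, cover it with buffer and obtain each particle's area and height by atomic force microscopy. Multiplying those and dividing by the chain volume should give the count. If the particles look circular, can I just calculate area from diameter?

Your count depends directly on the area, so get that from freshly cleaved mica. Dried and rehydrated on graphite, this cellulose gives round features that the tip follows badly. They stand about 4 nm high, as single sheets on mica do, so a sensible height can hide an unusable diameter. Whether they are even cellulose remains open.

On mica, choose isolated sheets whose outlines survive rescanning and take several height profiles across each. Multiply traced area by mean height, divide by chain volume, and report estimated chains per mica-bound, dried and rehydrated sheet.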